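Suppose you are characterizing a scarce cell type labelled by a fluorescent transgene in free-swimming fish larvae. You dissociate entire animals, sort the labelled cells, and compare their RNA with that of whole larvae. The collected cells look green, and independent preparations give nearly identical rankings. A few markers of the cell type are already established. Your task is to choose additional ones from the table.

Question 1. Why might the highest ratios belong to another organ?

For a gene exclusive to one cell type, enrichment is about (s·x + b)/(r·x + b), where s and r are the type's shares of sorted and reference RNA, x is its expression level, and b is background. Huge x brings the ratio near s/r, whereas small x leaves it near one. If pancreas hypothetically supplied 6% and 0.2%, its enzymes would approach 30-fold and could beat modestly expressed target genes.

Question 2. Do green cells and matching replicates exclude this?

They do not. Autofluorescence or weak transgene activity can carry digestive cells through even a GFP-versus-PE gate and microscopy, and it can do so every time.

Question 3. How should you pick and confirm candidates?

Identify each leading gene's home tissue, and put aside blocks from unrelated organs together with genes that covary with them. Sample the remainder down to the established tissue-restricted markers, however low those fall. Accept a candidate once in situ hybridization in intact animals places it specifically in your cells.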